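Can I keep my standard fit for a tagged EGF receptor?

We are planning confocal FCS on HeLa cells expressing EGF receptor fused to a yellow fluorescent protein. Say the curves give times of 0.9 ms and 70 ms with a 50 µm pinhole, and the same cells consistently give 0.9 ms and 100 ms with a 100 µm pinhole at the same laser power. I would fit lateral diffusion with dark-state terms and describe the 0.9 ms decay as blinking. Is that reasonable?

Yes, on those numbers it is blinking. The reason people question a millisecond decay is that, with EGFP-tagged β2-adrenergic receptor in live cells, it comes from material diffusing in the cell interior. In that case, opening the pinhole lengthens the fast time, since the material has a larger volume to cross.

Your two settings already answer that question. The slow time rises from 70 to 100 ms, which shows that the observed region really grows, yet the fast time remains at 0.9 ms. With excitation held constant, that is how a fluorophore switching between bright and dark states behaves. You have no reason to reassign it to 3D diffusion.

Use G(τ) = (1/N)·P(τ)·[1 − B + B·exp(−τ/τB)]/(1 + τ/τD) + G∞. Here P(τ) is your usual microsecond photophysics factor, B and τB are the blinking fraction and time, N is the apparent particle number, and G∞ is the offset. Take receptor mobility from the diffusion time τD, and report the 0.9 ms decay as blinking.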